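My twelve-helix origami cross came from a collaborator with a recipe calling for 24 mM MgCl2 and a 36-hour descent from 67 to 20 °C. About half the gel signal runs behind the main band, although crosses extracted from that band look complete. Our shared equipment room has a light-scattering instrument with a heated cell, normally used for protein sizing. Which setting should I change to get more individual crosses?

The usual first move is to slow the descent, assuming the trailing material is misfolded. That could make things worse. Your crosses may be complete early in the run, leaving many warm hours in which to stick together. Try restricting the anneal to the temperatures where they form.

Put about 20 µL of fresh folding mix in that instrument and log static intensity against time. After denaturing at 67 °C, drop 1 °C every 30 minutes. Staple binding approximately doubles scaffold mass, so the productive temperatures show pronounced rises. Do not substitute a melting curve, which reads too high, or a quick cooling scan, which reads too low.

In the thermocycler, use 15 minutes at 67 °C followed by only those productive temperatures. Stay 10–30 minutes wherever the trace flattened promptly, and around an hour wherever it did not. Then cool rapidly to 4 °C. The total may well be just 1–4 hours.

The evidence is too thin to promise a particular yield, and intensity cannot distinguish crosses from clusters. Check that the trailing bands fade and the extracted crosses still look complete.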